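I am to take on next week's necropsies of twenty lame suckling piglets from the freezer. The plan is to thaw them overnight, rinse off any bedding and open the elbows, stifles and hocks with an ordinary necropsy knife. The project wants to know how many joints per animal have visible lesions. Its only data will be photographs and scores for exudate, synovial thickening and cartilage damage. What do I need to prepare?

Thawed piglets and joint incisions make me think of skin preparation. When these joints are swabbed for culture, a flame alone leaves some two thirds of the swabs with mixed growth. For that job I would use 70% alcohol followed by 2–4 seconds of flaming, which brings the share down to nearly a third.

But this project collects only photographs and lesion scores. Nothing goes onto a plate. Bacteria carried in on my knife cannot produce pus, thicken a synovial membrane or erode cartilage in a dead animal while I am looking at it. Wherever the mixed growth in cultures comes from, it has no bearing on these measurements.

What I need is fully thawed limbs, a sharp knife, good lighting and one scoring sheet used consistently. I will take care not to nick the cartilage, and photograph each joint with its label as soon as it is open. I'll rinse the carcasses and open the joints as planned, with normal necropsy hygiene and no skin disinfection.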